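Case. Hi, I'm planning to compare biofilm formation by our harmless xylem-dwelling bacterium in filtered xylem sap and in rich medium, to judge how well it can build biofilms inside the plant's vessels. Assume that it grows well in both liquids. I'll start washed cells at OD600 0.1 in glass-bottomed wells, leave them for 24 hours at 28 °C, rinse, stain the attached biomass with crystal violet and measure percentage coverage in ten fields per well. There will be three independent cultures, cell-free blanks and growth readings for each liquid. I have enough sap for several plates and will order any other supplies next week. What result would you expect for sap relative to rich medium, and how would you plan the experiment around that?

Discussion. The comparison is meant to reveal how the bacterium responds to sap, but changing the liquid changes several things at once. Rich medium may yield more cells, which suggests more biofilm. Growth is good in both liquids, however, and is being measured, so starvation is unlikely to decide the result. Abundant nutrients also often favour free-swimming growth, while dilute conditions and the calcium in sap tend to favour attachment in plant-associated bacteria. That is general knowledge and may not hold for this strain.

Stained sap deposits could imitate biofilm, but the cell-free blanks cover that. Carryover from the starter culture is removed by washing.

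The liquid also changes the glass. Peptides from rich medium adsorb within minutes and can hinder adhesion, while sap leaves its own film. Sap usually has much lower ionic strength as well, which strengthens repulsion between negatively charged cells and glass, although its divalent ions partly offset this. Neither blanks nor growth readings reveal these effects, and both act directly on what survives the rinse. Cells could thus form substantial aggregates in sap, anchor weakly and be washed away. The resulting bare glass would be read as poor biofilm formation, even though such aggregates might lodge readily on pitted, lignified vessel walls.

Coverage adds a related risk, because compact, tall clumps cover less area than the same biomass spread thinly. An endpoint stain cannot separate little biofilm from biofilm that was clumped or lost.

The expectation, held with moderate confidence, is more aggregated, biofilm-like growth in sap, but patchier attachment, so that coverage after rinsing may well be lower than in rich medium. The plan is to run one plate now, before ordering supplies, and image the same fields through their depth before and after rinsing. If sap growth stays attached, the full comparison can proceed on glass. If it washes off or never attaches, next week's order should include materials for running both liquids on sterile sections of host xylem. Low coverage on glass alone should not be reported as poor ability to colonise vessels.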